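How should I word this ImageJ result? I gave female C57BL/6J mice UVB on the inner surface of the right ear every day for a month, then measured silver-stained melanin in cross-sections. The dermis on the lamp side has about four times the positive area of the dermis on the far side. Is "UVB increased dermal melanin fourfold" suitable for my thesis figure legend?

Your reference is the far side of an irradiated ear. Its dermal melanin can drop below normal while the total stays roughly level. Assuming equal baselines and a fixed total, a ratio R means a true fold change of 2R/(1 + R), here just 1.6.

That is only illustrative, and the evidence comes from one laboratory, so check with matched sham mice stained alongside yours. Compare each face and their sum against shams, using melanin area per millimeter of ear length. Until then, write "fourfold asymmetry between faces."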